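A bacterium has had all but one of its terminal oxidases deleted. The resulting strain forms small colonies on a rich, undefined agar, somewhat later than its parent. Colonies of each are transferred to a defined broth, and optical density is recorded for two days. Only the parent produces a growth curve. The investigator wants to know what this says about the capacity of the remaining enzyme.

1. What would be wrong with immediately declaring the enzyme insufficient?

That verdict could blame the oxidase for an effect of the previous medium. The cells changed both diet and physical surroundings in one transfer. In Bordetella bronchiseptica retaining only Cta1, such a transfer prevents growth in a broth that the strain can otherwise use well.

2. What should the investigator do first?

She should make a solid version of the defined broth, using identical supplements and about 1.5% agar, and restreak both strains on it once. When colonies appear, she should inoculate broth at matched density from both the rich and the defined plates. At least three independent cultures per combination should be followed by optical density and colony counts.

3. How should she interpret the outcome?

Growth solely from defined agar points to inoculum history, with sequencing against the parent stock to check for suppressors. Failure by both routes supports a true defect in that broth. The precedent is unexplained and limited to a qualitative observation in one background, so her own comparison must decide.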